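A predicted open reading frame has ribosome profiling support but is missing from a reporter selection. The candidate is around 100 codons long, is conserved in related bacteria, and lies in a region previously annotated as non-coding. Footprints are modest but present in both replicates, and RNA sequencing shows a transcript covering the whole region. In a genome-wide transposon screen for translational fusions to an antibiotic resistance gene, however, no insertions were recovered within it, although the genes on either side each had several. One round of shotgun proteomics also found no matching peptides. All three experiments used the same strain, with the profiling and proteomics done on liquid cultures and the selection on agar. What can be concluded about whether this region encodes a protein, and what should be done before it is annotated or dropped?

The region remains a plausible protein-coding gene, and I would keep it as a candidate. Reproducible footprints and conservation are positive evidence, while both negatives are weak.

Only about one insertion in six has the right orientation and frame, so a 300 bp target is easily missed. Roughly estimate the expected hits from the neighbors' productive insertions per kilobase. If that is two, zero occurs about 14% of the time. Even in-frame fusions to translated, non-essential genes can fail selection, sometimes leaving hits mainly at the extreme ends. This varies between screens, so check yours by plotting in-frame recovery along known genes against the unselected library, if available, and see whether the candidate had insertions at recoverable positions. Weak expression, especially on agar, an exported or unstable fusion, or essentiality could also explain the absence. Likewise, one shotgun run often misses small, scarce proteins with few tryptic peptides.

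Start with the existing data. Look for a ribosome binding site, footprints of normal length bounded by the start and stop, and homologs that preserve the frame with mostly synonymous changes, using RNAcode for example. This helps exclude a conserved non-coding RNA.

Then add a C-terminal SPA or 3xFLAG tag at the native locus and blot cells from both liquid and agar, using a Tricine gel and 0.2 µm membrane. A band of the expected size that disappears when the start codon is mutated justifies annotation. If there is none, try retapamulin profiling to detect initiation, or targeted mass spectrometry on a small-protein fraction. Drop it only if these fail and the conservation shows no coding signature.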